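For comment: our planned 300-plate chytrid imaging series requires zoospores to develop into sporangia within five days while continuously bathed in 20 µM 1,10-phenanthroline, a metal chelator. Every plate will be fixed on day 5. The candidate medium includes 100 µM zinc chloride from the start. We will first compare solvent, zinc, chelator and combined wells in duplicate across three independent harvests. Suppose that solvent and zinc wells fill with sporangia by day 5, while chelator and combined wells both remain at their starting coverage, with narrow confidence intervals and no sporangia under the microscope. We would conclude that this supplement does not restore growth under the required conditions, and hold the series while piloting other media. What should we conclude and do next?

A failed rescue would be somewhat surprising, because zinc binds phenanthroline strongly and you are supplying a fivefold excess. It is therefore worth asking whether the negative result could be misleading.

Poor zoospores or an unsuitable base medium would also have spoiled the solvent wells. Toxicity from 100 µM zinc alone is excluded by the full zinc wells. Coverage could miss development in a few cells, but the microscope shows no sporangia either. Duplicate wells are modest replication, yet three independent harvests with narrow intervals leave little room for a rescue large enough to support an imaging series.

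Might zinc allow development that is merely delayed, or keep cells alive so that they recover after washing? Both are possible, and either would matter if you were claiming that the cells were dead. However, your plates must remain in chelator and will be fixed on day 5, so neither kind of recovery would make this medium usable. An earlier round of development is also an implausible thing to have missed, since it should have left empty sporangial walls or increased coverage.

The chemistry remains open. Medium components could bind much of the added zinc, the chelator could be withholding another metal, or the zinc complex could itself be harmful, which the zinc-only wells do not test. You therefore could not infer that the arrest has nothing to do with zinc. Your proposed conclusion makes no such claim, and under each of these explanations the candidate medium still fails. Distinguishing among them would not change the decision about the 300 plates.

Given those results, I would be confident in concluding that 100 µM zinc chloride in this medium does not restore sporangium development within five days of continuous exposure to 20 µM phenanthroline. Hold the series and pilot other media, as you propose.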